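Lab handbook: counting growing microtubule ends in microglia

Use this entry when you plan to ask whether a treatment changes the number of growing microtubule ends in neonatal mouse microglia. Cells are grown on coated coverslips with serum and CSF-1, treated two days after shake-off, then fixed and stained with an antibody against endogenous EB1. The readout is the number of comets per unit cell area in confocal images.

A hasty reading would treat this as a live reporter experiment and add a delivery step it does not need. Delivery matters for filming comets. For that purpose, single-stranded AAV-DJ labels these cultures within two days, sparing the 5-7 day wait for a specialized capsid, with a first-run check because labs' results differ. Here an antibody detects the cells' own EB1 after fixation, so follow the ordinary staining procedure.

1. Treat test and vehicle coverslips from the same preparation together, so that culture age is matched.
2. Fix in methanol at −20 °C for five minutes, because this preserves EB1 at microtubule ends.
3. Rehydrate in PBS and block, to reduce nonspecific binding.
4. Apply anti-EB1 and then a fluorescent secondary antibody, washing after each to remove unbound antibody.
5. Image and detect comets with constant settings, so that counts are comparable.
6. Divide each count by cell area to allow for spreading, average within each preparation, and report the difference between treatment and vehicle across preparations.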